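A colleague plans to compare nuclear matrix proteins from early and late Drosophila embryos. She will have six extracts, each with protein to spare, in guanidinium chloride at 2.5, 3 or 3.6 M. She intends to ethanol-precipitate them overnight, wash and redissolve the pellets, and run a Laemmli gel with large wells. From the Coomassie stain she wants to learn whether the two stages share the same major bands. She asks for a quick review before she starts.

These extracts are plentiful, close to 3 M, and needed only for a band pattern, so she can skip the precipitation. The usual reason for it is real: guanidinium precipitates dodecyl sulfate, and she will see an aggregate in the wells. With the handling below, however, fly nuclear matrix extracts still deliver enough protein into the gel for usable profiles. Cleanup would cost her a night for a question she can answer without it.

1. Bring every extract to about 3 M, since uneven salt can distort lanes and the tolerated range is not established. For a volume V at molarity C, add V(3 − C)/5 of 8 M stock if it is weaker, or V(C/3 − 1) of water if it is stronger. Each 100 μl at 2.5 M needs 10 μl of stock, and each 100 μl at 3.6 M needs 20 μl of water.
2. Allow for those added volumes when matching protein loads.
3. Mix 100 μl of adjusted extract with 25 μl of 5× Laemmli buffer, which leaves about 2.4 M guanidinium. Boil and load.
4. Run at 80 V until the aggregate has formed and the dye front has entered the stacking gel.
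5. Switch off the power, flush the wells, and replace the buffer in the gel compartment.
6. Finish the run normally and stain.

This procedure works, though it has not been shown to outperform cleanup or to need every step. How much protein leaves with the aggregate is unsettled. She should therefore compare patterns without converting band intensities into amounts, and run a recovery check against untreated protein if amounts later become important.

For the present comparison, my recommendation is to drop the overnight step, match the salt, load directly and flush.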